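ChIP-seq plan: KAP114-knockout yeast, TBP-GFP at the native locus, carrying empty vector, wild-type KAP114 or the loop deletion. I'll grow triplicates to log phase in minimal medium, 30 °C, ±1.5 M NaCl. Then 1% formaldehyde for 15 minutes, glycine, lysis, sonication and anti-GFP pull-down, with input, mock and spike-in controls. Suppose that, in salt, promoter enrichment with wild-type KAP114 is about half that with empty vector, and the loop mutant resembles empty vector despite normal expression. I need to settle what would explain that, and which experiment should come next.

The informative comparison is among three strains sharing the same tagged TBP and salt treatment. GFP could impair TBP somewhat, but a general impairment would affect all three. To create this pattern, the tag would have to confer a response to Kap114 that also depends on its loop. That is unlikely, given that Kap114 binds untagged TBP, and log-phase growth with the essential protein tagged indicates substantial function.

High salt may alter crosslinking and chromatin recovery, so that error need not cancel between salted and unsalted cultures. It should largely cancel among strains in the same salt, while input and spike-in controls address chromatin amount and downstream recovery. A twofold, loop-dependent technical bias is improbable.

Kap114 also imports TBP, so nuclear supply could differ between strains. However, restoring an importer should maintain or raise promoter occupancy, whereas occupancy falls here. Simple import rescue therefore predicts the wrong direction, although an indirect reduction in nuclear TBP remains possible.

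The likeliest explanation is that Kap114 binds TBP through a loop-dependent contact and keeps it off promoter DNA under salt stress. ChIP alone does not establish that this is direct, so the next experiment should be a competition assay with purified, untagged TBP and labelled TATA DNA, titrating in wild-type or loop-deleted Kap114. Wild type should reduce the TBP–DNA complex in a gel shift, while the mutant should compete much more weakly. If both compete equally, nuclear TBP abundance and Kap114 localisation in salt become the next measurements.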